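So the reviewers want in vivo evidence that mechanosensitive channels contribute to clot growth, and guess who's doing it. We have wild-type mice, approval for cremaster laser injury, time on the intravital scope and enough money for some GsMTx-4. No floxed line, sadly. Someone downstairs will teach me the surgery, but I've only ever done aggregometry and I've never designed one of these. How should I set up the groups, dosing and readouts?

I'd compare GsMTx-4 with vehicle in separate male mice aged 8 to 12 weeks, randomised and blinded. First check that your approval covers giving the peptide.

- Practise until control injuries are reproducible, then confirm with eptifibatide in two or three mice that you can detect inhibition.
- Plan on roughly eight mice per group, refined using pilot variability. Make six to ten injuries each in 30 to 50 µm arterioles, moving upstream at fixed laser settings. The mouse is your n.
- Dosing isn't well established for this model. I'd pilot around 1 mg/kg through a jugular cannula, ten minutes before injury, since that could briefly give low micromolar plasma levels. Finish within 45 minutes and watch for fading effects.
- Label platelets with a nonblocking anti-GPIbβ antibody at about 0.1 µg/g, add a fibrin antibody, and record for three minutes. Make area under the platelet fluorescence curve your primary readout, with growth rate, peak and embolisation secondary.
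- Measure platelet counts, vessel diameter and flow velocity, because vascular effects could mimic platelet inhibition.

If peptide is tight, record control injuries and then treated ones in each mouse, keeping a few vehicle-only animals to check for drift.

GsMTx-4 inhibits several channels in many cell types, so claim a role for GsMTx-4-sensitive channels, and add ex vivo flow experiments to support an effect on blood cells. It can partly inhibit platelet P2X1, an ATP-gated channel that supports thrombus growth, so comparison with vehicle may overstate the mechanosensitive contribution. In the flow experiments, also compare 1 µM NF449, a P2X1 blocker, with NF449 plus GsMTx-4. A further drop shows action beyond P2X1. The overlap is uncertain in mice, so first test each drug against α,β-methylene ATP calcium responses in apyrase-treated washed mouse platelets. NF449 should abolish them.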